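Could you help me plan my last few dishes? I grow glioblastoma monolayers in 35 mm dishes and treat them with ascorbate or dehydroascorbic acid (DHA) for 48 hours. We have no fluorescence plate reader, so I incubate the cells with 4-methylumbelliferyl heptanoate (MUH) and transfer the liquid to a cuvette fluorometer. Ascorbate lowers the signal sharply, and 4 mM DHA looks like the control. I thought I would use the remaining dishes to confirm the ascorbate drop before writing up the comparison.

Your flat DHA result rests entirely on esterase activity, which can look normal with only about half the biomass present. Spend the dishes there. Repeat MUH, then immediately wash and fix those same monolayers in cold 10% trichloroacetic acid and stain their protein with sulforhodamine B. Count cells in parallel dishes. Express both assays as 100 × (treated − blank) / (untreated − blank). If protein and counts decline, call DHA active despite the fluorescence. This mismatch is known from few lines, so let your own counts decide.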